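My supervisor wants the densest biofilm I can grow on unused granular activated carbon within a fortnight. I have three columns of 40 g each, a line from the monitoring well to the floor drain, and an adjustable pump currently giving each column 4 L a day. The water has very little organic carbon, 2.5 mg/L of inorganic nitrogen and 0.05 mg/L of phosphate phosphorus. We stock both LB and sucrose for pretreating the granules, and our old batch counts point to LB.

I cannot choose from batch counts, because a closed vessel starves sugar-fed cells of minerals that flow could replace. What matters is the total delivered: concentration × flow × time ÷ dry mass.

At the present setting, eight days provides 0.8 L/g, hence 2 mg of nitrogen but only 0.04 mg of phosphorus per gram. For 10 mg of substrate carbon I want roughly 1.2 mg and 0.26 mg. Even though those targets are probably high, phosphorus is far short. Turning the pump up to 28 L a day gives 5.6 L/g and 0.28 mg of phosphorus, which closes the gap.

At that rate I favour sucrose, since it clings to the carbon and may grow several times more biofilm than LB. I will shake 40 g in 2 L of sterile 0.48 g/L sucrose for 24 hours, verify uptake by dissolved organic carbon, rinse and pack.

The other columns will hold LB-loaded and unloaded carbon, because this ranking is established for only one groundwater. I will count all three identically around day eight, as waiting the whole fortnight risks missing the peak.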